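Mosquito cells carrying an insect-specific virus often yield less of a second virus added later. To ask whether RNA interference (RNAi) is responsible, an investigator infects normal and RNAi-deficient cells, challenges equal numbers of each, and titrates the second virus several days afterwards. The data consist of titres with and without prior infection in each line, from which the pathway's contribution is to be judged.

A titre falls both when cells exclude a virus and when they are too sick to produce it. Without RNAi, a normally benign first virus can cost a culture more than half its viability. Matched cell numbers miss injury that develops after challenge, and challenge-only controls lack the virus that causes it. Strong suppression in damaged cells therefore cannot even show that RNAi is dispensable, since injury may mask loss of the normal mechanism.

Use RNAi-competent cells as the main model. Above all, follow every line with the first virus alone through harvest day, because damage may begin around days three to four and be severe by day seven. Combine microscopy with MTT, which reflects cell number and metabolism, and calculate viability within each line as 100 × infected signal / mock signal.

Add persistently infected cultures, passaged until growth and appearance are normal and titres stable. This may take 10–30 passages, and Ago2 knockouts may not survive. Such cultures can retain exclusion, but they also produce less virus, so they do not isolate the effect of damage.

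Match densities at challenge, and report log10(challenge-only titre / pre-infected titre) beside viability, flagging titres near the detection limit. Include an unrelated challenger. Its suppression only in damaged cultures suggests a nonspecific effect, although healthy cells can also exclude unrelated viruses.

Probe RNAi in competent cells by comparing first viruses with and without sequence shared with the challenger. Any advantage due to RNAi should vanish with an unmatched challenger, and 21-nucleotide RNAs should map to both strands of the shared region.

Interpret the comparison between lines only when both stay comparably healthy. Otherwise, report the pathway's role as unresolved, naming damage as probable if viability fell, or as the leading untested explanation if it was unmeasured. The supporting evidence is correlational and narrow, so measure these effects in your own cultures.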